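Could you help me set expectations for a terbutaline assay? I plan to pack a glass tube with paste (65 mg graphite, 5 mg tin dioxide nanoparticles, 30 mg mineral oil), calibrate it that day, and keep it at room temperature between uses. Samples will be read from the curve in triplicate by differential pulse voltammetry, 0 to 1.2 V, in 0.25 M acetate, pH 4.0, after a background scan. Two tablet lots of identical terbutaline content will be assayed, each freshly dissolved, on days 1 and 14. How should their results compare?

Let's start with what could change in thirteen days, since we read both lots from one curve. Could the paste age enough to shift its slope? Graphite and tin dioxide are stable in room air, and mineral oil barely evaporates. Losing even a tenth of our binder would mean losing 3 mg through an opening a few millimetres wide, which is implausible. We also have no enzyme or soluble mediator to decay or leach. Fresh paste does settle as the oil redistributes, mostly in the first day or so, but we'd roughly expect a shift of a few percent, comparable to ordinary surface-to-surface scatter. A convincing false difference between lots would need nearer 10%.

Does anything run out or saturate during use? If we pass roughly 1 µA for ten seconds, we oxidise about 0.1 nmol of terbutaline, against 100 nmol in, say, 10 mL of a 10 µM solution. Depletion is negligible. That amount could cover a small electrode, though, and phenolic oxidation products can stick. This fouling follows scan count and affects only the exposed face, so the usual extrusion and smoothing between scans removes it, provided we treat standards and samples alike.

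We should therefore expect the two lots to agree within ordinary assay precision, roughly 5%, with no substantial storage bias on day 14. Keep the tube capped and renew the surface as usual. Since the background scan checks only the baseline, one fresh standard on day 14 will confirm that the slope has held.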